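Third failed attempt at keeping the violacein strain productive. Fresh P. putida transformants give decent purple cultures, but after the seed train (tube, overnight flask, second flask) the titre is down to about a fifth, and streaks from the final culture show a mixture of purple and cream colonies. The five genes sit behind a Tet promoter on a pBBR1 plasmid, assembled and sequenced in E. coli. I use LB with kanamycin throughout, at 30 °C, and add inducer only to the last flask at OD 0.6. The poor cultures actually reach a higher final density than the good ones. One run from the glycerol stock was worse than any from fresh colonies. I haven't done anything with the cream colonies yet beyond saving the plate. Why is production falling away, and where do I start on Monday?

Most likely, non-producing mutants are taking over your seed train. A Tet cassette that is tight in E. coli can be leaky or almost fully on in P. putida, making violacein costly from transformation onwards, and kanamycin selects only for the marker. Tet regulation varies between designs and labs, so check yours. The cream colonies, higher final density and poor glycerol stock all fit takeover. Plasmid loss is less likely, and contamination is worth a quick exclusion.

On Monday, restreak six cream and two purple colonies on kanamycin with and without inducer, and on plain LB. Cream colonies that turn purple were simply uninduced, while those that fail on kanamycin have probably lost the plasmid. Send resistant, persistently cream clones and one purple for whole-plasmid sequencing, looking for insertion sequences, deletions and promoter mutations. If the plasmid is intact, move it into fresh cells: restored colour points to the host, so check its identity by 16S.

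Meanwhile, inoculate production flasks from fresh transformants through a single six to eight hour preculture, and bank stocks from that early stage. Plate every stage on inducer and count the cream fraction to see when takeover begins.

Purple colonies without inducer confirm the leak. To size it, compare violacein per OD in fresh transformants with and without inducer. Similar values suggest the promoter is effectively always on, in which case lower copy number alone may not restore control. Check that tetR is present and well expressed, and try seeds in M9 glucose at 30 °C. If you need the long seed train, move to a tighter promoter, tested first with GFP in your strain and backbone, or integrate the pathway with mini-Tn7 to reduce the burden, accepting that single copy may need expression retuned.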